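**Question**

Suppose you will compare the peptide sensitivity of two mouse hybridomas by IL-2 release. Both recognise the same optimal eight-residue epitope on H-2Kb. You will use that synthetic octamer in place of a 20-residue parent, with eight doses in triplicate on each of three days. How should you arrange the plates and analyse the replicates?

**Model answer**

The schedule assumes that a trimmed ligand represents the real one, which fails when the removed surroundings help it bind. With MHC class II, whose groove is open-ended, native residues out to four positions before the core can add severalfold potency and should normally stay.

That requires a ligand that extends beyond the groove. H-2Kb is class I, and its closed groove grips both termini of the optimal octamer, which is already the complete ligand.

Use the octamer as planned. Put both hybridomas on each plate, fed from one dilution series. Fit baseline, maximum and EC50 for each daily, then compare log EC50 values paired by day, counting three independent replicates.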